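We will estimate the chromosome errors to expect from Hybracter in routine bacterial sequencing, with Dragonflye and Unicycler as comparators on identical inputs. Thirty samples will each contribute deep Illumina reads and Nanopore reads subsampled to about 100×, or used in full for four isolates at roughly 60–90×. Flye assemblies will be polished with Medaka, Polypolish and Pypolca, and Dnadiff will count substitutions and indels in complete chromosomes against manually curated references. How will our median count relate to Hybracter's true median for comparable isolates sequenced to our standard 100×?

The median will be read as an estimate for routine performance, so the inputs must represent routine sequencing. The four isolates below 100× are the one departure, and lower depth could leave a few more errors in their drafts. However, 60–90× is already ample for Flye to assemble a typical bacterial chromosome, and consensus accuracy improves little over that range. Most remaining Nanopore errors are systematic, such as those at homopolymers and methylated sites, and Polypolish and Pypolca will correct these using Illumina reads that are deep for every sample.

The median also limits their influence. Even if all four moved from the best results to the worst, it could shift by only four ranks among thirty, and their real counts should be much like the rest. We will therefore keep all thirty and report the median with its range and a bootstrap interval, alongside the two comparators.

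Our median should closely match Hybracter's true median for comparable isolates at 100×, within the ordinary sampling uncertainty of thirty genomes.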